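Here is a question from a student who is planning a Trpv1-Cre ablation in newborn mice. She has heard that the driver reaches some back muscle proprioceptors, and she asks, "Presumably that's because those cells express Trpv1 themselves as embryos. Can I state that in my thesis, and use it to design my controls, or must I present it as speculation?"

She can state it. Some proprioceptors of the Tox-positive back subtype express endogenous Trpv1 before birth, and Cre marks them permanently. They supply back muscles and contact the median motor column, so normal legs and lumbar counts cannot show that they survive. She shouldn't add that expression ends at birth, which is unproven. For controls, she should map an Ai14 cross at her study age, in thoracic and lumbar ganglia and both motor columns. With labeling confirmed, her first comparison should be erector spinae endings, median column boutons and T6-T9 counts against littermates, read together and alongside the limb checks.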